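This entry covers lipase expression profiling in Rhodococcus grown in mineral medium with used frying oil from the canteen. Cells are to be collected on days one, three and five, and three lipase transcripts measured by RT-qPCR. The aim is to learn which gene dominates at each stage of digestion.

Frying oil matters here, because unwashed pellets of some strains usually fail to yield RNA.

1. Wash 10 mg of wet cells with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl. Combined with SDS, washing restores recovery.
2. Digest in 100 µL of 40 mg/mL lysozyme (37 °C, 1 h), since steel-bead beating rarely works.
3. During lysis, add 10 µL aliquots of 10% SDS until the solution clears. Washing alone has not been shown to suffice.
4. Purify with RNA Solo and run a gel, because integrity varies. Take preparations with 23S:16S above 1 forward to DNase treatment.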